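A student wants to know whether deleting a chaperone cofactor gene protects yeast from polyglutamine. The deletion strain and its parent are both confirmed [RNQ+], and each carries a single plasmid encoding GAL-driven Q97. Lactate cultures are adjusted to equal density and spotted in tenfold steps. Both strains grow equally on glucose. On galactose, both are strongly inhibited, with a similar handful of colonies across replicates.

A spot grows evenly when enough cells are protected by the time Q97 aggregates, within hours of induction. A suppressor induced at the same moment may act too late and rescue only scattered cells, which is why overnight galactose preculture helps in that design.

A deletion, however, is in place long before plating, so no suppressor has to catch up. It follows that direct spotting is appropriate. Compare galactose growth at matching dilutions, using glucose to verify loading. Equal inhibition means no detectable protection, and colonies equally frequent in both strains are background.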